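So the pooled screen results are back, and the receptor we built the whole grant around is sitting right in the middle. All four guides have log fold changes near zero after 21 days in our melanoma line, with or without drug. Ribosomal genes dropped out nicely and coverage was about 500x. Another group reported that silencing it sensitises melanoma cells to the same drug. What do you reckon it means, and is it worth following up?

Most likely, losing the receptor doesn't affect growth or drug response in your line under these conditions. Four concordant guides at 500x make a reasonably convincing negative. With a grant riding on it, though, I'd give it one focused follow-up of about six weeks.

The likeliest explanation for the disagreement is context. Your line may barely express the receptor, rely on a related one, or lack the ligand in culture. Next, their result could be off-target, especially if it rests on RNAi without rescue. Third, your drug arm may have been insensitive, since ribosomal dropout shows that editing worked but says nothing about drug selection. Too little drug, or so much that only resistant cells survive, can hide sensitisers. Finally, all four guides could have left functional protein, for instance by targeting a skipped exon.

Start with what you can check today. Look at receptor, ligand and paralogue expression in your line and theirs, using untreated samples from several unrelated RNA-seq datasets. A published knockdown doesn't guarantee expression, and values consistently below about 1 TPM suggest there is little to remove. Map the guides, and confirm that they had healthy starting counts. Then see whether known modifiers of the drug scored and how much treatment slowed growth. If none scored, the screen says little about sensitisation.

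At the bench, first check the receptor by qPCR with and without drug, since stocks differ and treatment may induce it. If raw Ct values stay in the mid-thirties while a positive control amplifies well, switch to an expressing melanoma line. Where expression is clear, make knockout pools with two guides in both your line and theirs, and confirm protein loss by flow or blot. Run a full dose response and a two to three week competition against differently labelled control cells, using vehicle and a dose that inhibits growth by about 30 to 50%. Include added ligand if your cultures lack it. Test their silencing reagent in the knockout too, because if it still sensitises cells with no receptor, the effect is off-target.

Sensitisation only in their line, or only with ligand, gives you a context-dependent mechanism that could support the grant once confirmed by rescue. If verified knockouts do nothing in lines that express the receptor, I'd redirect that aim towards your screen's strongest hits.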